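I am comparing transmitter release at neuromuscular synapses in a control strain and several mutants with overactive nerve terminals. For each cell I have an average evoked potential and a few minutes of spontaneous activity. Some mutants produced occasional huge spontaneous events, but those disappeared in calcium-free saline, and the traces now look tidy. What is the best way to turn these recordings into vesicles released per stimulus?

You need one more recording, because tidy traces do not guarantee single vesicles. Mutant minis can stay enlarged after calcium removal or tetrodotoxin, probably through multivesicular release. Dividing by them could cost you around 40% of the count, and medians stay high too.

Let evoked release supply the unit. For each strain in turn, lower calcium, with no tetrodotoxin present, until roughly four stimuli in five produce nothing. Expect the mutants to need less calcium than the control. Stimulate well above threshold until you have about 100 responses at the proper latency, nearly all of which will be single vesicles. The center of the first nonzero peak in their amplitude histogram is q.

Vesicles per stimulus at working calcium then equal V/[q(1 − V/D)], with V the mean evoked potential and D the reversal potential minus the resting potential. Confirm that resting potential and input resistance are similar between salines.

The multivesicular explanation is an inference, so verify that the peak holds still in even lower calcium, and compare it with control minis.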